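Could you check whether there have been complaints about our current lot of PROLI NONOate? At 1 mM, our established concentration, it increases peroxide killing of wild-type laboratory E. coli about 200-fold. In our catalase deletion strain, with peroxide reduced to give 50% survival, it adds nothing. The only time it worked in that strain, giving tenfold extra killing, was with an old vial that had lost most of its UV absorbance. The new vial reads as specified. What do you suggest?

I can't check complaint records, so ask the supplier with your lot number. However, the correct absorbance and 200-fold effect in wild type suggest your lot is fine.

More likely, 1 mM is too much for the mutant, and the decomposed vial supplied a lower dose. Low nitric oxide doses block respiration, promoting iron reduction and Fenton damage. High doses work in wild type largely by inhibiting catalase, but also protect, possibly by binding iron. With catalase deleted, that protection can cancel the remaining sensitization.

In the mutant, cross 0, 0.03, 0.1, 0.3 and 1 mM fresh donor with peroxide doses bracketing your current one. PROLI releases NO in a brief burst, so the useful range is uncertain. If possible, find the lowest dose that stops oxygen consumption and test up to fivefold higher. Make the stock in cold 10 mM NaOH and add it last, since its half-life is about two seconds at neutral pH and 37 °C. Check the final pH and quench samples with catalase.

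The old vial probably also contains nitrite and N-nitrosoproline, and nitrite can enhance peroxide killing, particularly at acidic pH. Test both strains with fresh donor, fully spent donor, 1 to 2 mM nitrite, vehicle and the old vial if you have it, each with and without peroxide.

If diluted fresh donor works, use that dose. If spent donor or nitrite works, suspect breakdown products. If nothing repeats, the single tenfold result was probably variation on a steep kill curve. To confirm catalase inhibition, measure residual peroxide, which 1 mM donor should preserve in wild type while making little difference in the mutant.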